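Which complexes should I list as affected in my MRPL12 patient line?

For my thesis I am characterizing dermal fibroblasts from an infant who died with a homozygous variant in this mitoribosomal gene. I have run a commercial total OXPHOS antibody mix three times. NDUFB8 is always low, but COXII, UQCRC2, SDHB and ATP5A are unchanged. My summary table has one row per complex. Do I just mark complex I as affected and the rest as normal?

Put "undetermined" in the complex IV row. COXII (MT-CO2) seems an ideal reporter because it is mtDNA-encoded, yet it can look normal in complex IV-deficient fibroblasts, even in fatal mitoribosomal disease. Repeating the same mix cannot resolve that.

Above all, measure respiratory chain enzyme activities and blot for nuclear-encoded COX4. Give COX4 its own membrane, because at roughly 17 kDa it crowds NDUFB8, and don't normalize to it.

Then fill in the row. Activity under your lab's reference range means "deficient". Either marker repeatedly under the control range means "reduced abundance". "Unaffected" requires both activity and several subunits to be normal.

If proteomics is available, plot log2(patient/control mean) by complex using several controls, which may also uncover a slight complex III loss. To tie any deficit to MRPL12, check that wild-type cDNA improves it and empty vector does not, comparing with identically transduced controls.

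Nobody knows how often COXII misleads, as the evidence is sparse, and it does fall in some mitoribosomal disorders. Just don't treat your unchanged band as an argument against the variant.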